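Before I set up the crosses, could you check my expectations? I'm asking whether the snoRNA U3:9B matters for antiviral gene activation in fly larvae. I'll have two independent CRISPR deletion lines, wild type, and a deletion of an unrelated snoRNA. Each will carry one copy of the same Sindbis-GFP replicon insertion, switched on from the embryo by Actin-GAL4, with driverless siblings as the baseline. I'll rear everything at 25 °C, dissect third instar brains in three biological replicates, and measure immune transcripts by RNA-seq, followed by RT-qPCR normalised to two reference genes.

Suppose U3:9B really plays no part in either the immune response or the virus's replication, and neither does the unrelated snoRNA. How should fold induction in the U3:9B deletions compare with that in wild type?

If U3:9B affects neither immunity nor replication, I need some other difference between the lines to move the induction ratio. My first thought is unequal stimulus, since a background that made more replicon RNA could look more responsive. But every genotype has one copy of the same insertion, the same driver and the same temperature, which removes the main causes of unequal GAL4-driven expression. The premise also excludes an effect of the deletion on replication. An unrelated background modifier would have to change viral RNA substantially, and be shared by both deletion lines but absent from the controls, to mimic a convincing U3:9B effect. That seems unlikely, and replicon reads in the RNA-seq will show the stimulus directly, provided the library captures them.

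I also wonder about U3's role in ribosomal RNA processing. Could losing a copy slow development or shift basal expression? Flies have other U3 genes, so I wouldn't assume a serious ribosome shortage. Moreover, each genotype is divided by its own driverless siblings, so a general shift in expression largely cancels. To distort the ratio, the deletion would have to affect induced and uninduced larvae differently, and with brains taken at a matched stage I have little reason to expect that. Any effect of GAL4 itself, or of slight replicon leakiness in the siblings, should be shared across genotypes.

I therefore expect fold induction in both U3:9B deletions to be about the same as in wild type and in the unrelated deletion, giving a mutant-to-wild-type ratio near one by both RNA-seq and RT-qPCR. In the sequencing analysis, that means no reproducible interaction between genotype and replicon activation. Genes with very low baseline counts will give noisier ratios, but I wouldn't expect a consistent shift in both lines. The crosses can go ahead as planned.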